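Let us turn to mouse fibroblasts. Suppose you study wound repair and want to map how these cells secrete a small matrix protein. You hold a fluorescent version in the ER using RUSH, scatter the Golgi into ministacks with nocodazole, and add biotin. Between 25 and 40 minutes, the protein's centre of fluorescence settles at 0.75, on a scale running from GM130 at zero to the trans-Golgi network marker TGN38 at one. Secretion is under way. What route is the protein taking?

A centre of fluorescence is a weighted average, and it can fall where there are hardly any molecules. Write it down: Σfᵢxᵢ, the sum of each fraction multiplied by its position. Put a quarter of the protein at zero and three quarters at one, and you get 0.75. You might announce that it skips the network, the TGN, when most of it is sitting there. Measuring more stacks will not help. And you should expect mixtures, because biotin release is effectively irreversible and the ER keeps supplying cargo. That influx is the probable, though unproven, cause of such plateaus.

So, above all, wait longer. Chase for at least an hour, until the ER has emptied but you can still measure the Golgi. Cycloheximide limits new synthesis, but the backlog needs time to clear.

Next, add a trans-Golgi landmark such as galactosyltransferase. Does your protein draw level and then pass it? Examine single stacks too, since broadened profiles hint at mixed pools.

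Then take the plateau times to immunogold electron microscopy. Orient with GM130, and recognise the TGN as the tubules and vesicles beyond the last cisterna, since one marker can miss parts of it. Tabulate the percentage of gold per compartment across more than 15 stacks, looking for separate cis and TGN peaks.

Finally, give a soluble reporter a furin site that produces an obvious size shift, and blot cells and medium over time. Mostly uncut inside and entirely cut outside supports TGN passage. Uncut protein outside could mean bypass, incomplete cleavage or lysis. Remember that furin also works beyond the Golgi.

When imaging, ultrastructure and processing agree, conclude that the protein crosses the TGN. Locating the actual budding site takes correlative light and electron microscopy. The evidence comes mainly from HeLa cells, and laboratories disagree, so test all this in your fibroblasts.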